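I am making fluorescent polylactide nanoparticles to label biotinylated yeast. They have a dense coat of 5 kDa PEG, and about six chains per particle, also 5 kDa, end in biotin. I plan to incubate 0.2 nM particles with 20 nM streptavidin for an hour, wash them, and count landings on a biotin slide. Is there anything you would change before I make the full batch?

Most people would trust that hundredfold excess, but it could leave most particles empty. Neighbouring chains of equal length probably bury the biotin, and association can fall to roughly 10²–10³ M⁻¹s⁻¹. At your concentration, an hour would then fill under a tenth of the sites. Keep the 5 kDa tether and shorten the background to 3 kDa. Because the evidence comes from gold, check your particles by loading at 20, 200 and 2,000 nM. Compare initial landing rates at matched particle concentrations, below the transport limit, and use a condition on the plateau.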